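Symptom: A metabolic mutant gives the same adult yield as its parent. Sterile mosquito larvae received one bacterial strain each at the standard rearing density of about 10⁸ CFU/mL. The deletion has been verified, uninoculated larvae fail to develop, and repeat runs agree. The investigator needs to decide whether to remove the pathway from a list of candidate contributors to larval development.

Possible cause: A heavy inoculum can conceal a pathway's role, probably by supplying metabolites that bacteria would otherwise make from the food. More precise measurements cannot remove this compensation.

Action: Keep the candidate and retest with fewer cells.

1. Compare washed mutant and isogenic parent at about 10³ and 10⁸ CFU/mL in one experiment. Plate the inocula, equalise food and retain uninoculated controls.
2. Raise the low dose only as far as the parent needs to support development reliably.
3. Follow individually housed first instars daily for 14 days in about five independent replicates, separating adults, stalled larvae and deaths.
4. Check proliferation in the water and colonisation of fourth instars by viable counts.
5. Compare strains within doses using a binomial mixed model with a strain-by-dose interaction, a random replicate effect and multiplicity correction.

Interpretation: A low-dose deficit with normal counts suggests a metabolic contribution, which complementation should confirm. Low counts may explain a deficit by themselves. Drop the candidate only if the low-dose interval excludes meaningful loss on this diet. Evidence for masking is limited to E. coli fatty acid degradation in Aedes aegypti on fish food.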